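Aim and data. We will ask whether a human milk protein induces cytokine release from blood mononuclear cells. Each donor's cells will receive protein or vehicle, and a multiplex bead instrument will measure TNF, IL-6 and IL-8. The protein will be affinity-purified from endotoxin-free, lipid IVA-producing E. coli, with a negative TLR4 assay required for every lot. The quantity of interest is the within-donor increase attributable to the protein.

Protein purified from this strain can activate human immune cells despite a negative TLR4 assay. Such material strongly stimulates THP-1 reporters with added TLR4, MD2 and CD14, and polymyxin B resin strongly reduces the stimulation. A protein-versus-vehicle contrast alone therefore cannot support attribution.

Lot assessment. We will compare resin-treated and untreated aliquots on those reporters after checking recovery and function. Protein concentrations will be matched so that loss is not scored as purification. Controls will be buffer, ultrapure LPS and lipopeptide. The parental line will not be accepted, because its response to this background is weak even though synthetic TLR2 ligands activate it strongly.

Donor analysis. The effect is established for one protein, and primary cell responses after treatment remain unknown. For active lots, we will therefore report treated-minus-vehicle and untreated-minus-treated differences within each donor, at equal protein doses.

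Decision rule. Lots that are silent before treatment, with valid controls, will proceed without resin. Active lots will be treated and retested. Because cleanup may be partial, persisting cytokine release will be attributed to the protein only if a mammalian-expressed version reproduces it.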